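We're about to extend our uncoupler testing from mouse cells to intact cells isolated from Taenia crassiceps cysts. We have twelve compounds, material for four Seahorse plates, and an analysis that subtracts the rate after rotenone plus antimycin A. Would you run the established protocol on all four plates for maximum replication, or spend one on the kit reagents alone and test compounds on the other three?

You are carrying a chemically defined baseline into a species where you haven't seen the chemicals work. Wherever they don't, the supposed baseline contains the signal too, and replication merely repeats the error. Your corrected respiration would be too low, perhaps near zero, and ratios built on it could scramble the ranking of all twelve compounds.

There is a warning from another tapeworm. Intact Echinococcus multilocularis germinal layer cells can be unaffected by rotenone plus antimycin A and still respond to uncouplers, so their leftover consumption cannot be taken as non-mitochondrial. That observation is preliminary and unexplained, and Taenia may behave differently.

Spend the plate finding out. Compare the pair with vehicle, include mouse cells to check the stocks, and titrate FCCP, starting with 0.05–1.6 µM. If the Taenia cells drop to a clear plateau, keep your analysis. If they respond to FCCP but not to the pair, omit that injection and its subtraction. Add compounds after oligomycin, divide each rise by the well's immediately preceding rate, and confirm hits by loss of membrane potential with TMRE.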